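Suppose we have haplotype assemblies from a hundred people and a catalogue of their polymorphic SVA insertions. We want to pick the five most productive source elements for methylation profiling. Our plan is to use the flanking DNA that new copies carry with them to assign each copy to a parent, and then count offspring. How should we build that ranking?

Notice that every count depends on recognising the carried DNA. In these human insertions, a 3′ transduction can be just 9 bp, and longer ones can align to several loci. Demand 30 bp and a unique hit, and you lose real offspring, though nobody can tell you in advance how many.

So keep any extra non-poly(A) sequence at the 3′ end, inside the insertion's target-site duplications (TSDs). Choose candidate parents from GRCh38, T2T-CHM13 and your own catalogue by SVA similarity alone. Then align the segment to their flanks, looking for the parent's TSD. Because a mutated tail might match by chance, repeat this against equally many unrelated SVAs. Accept short segments down to the length where candidates still clearly win.

With multiple hits, filter by identity, then reject as the origin anything followed by poly(A) or sharing one TSD pair with an SVA. Such a copy may still be the immediate parent.

We will rank with and without short calls, and choose our five from the ranking that includes those passing the control.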